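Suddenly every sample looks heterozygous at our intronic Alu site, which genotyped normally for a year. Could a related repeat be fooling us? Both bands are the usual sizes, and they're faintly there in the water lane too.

This is almost certainly contamination, most likely carryover of old PCR product. A related repeat wouldn't put bands in the water lane or suddenly appear after a year, whereas product from earlier runs supplies both alleles at exactly the usual sizes.

- Discard the working water, primer dilutions and opened master mix, and make fresh aliquots from clean stocks.
- Clean the bench, racks and pipette exteriors with fresh 10% bleach, leave it for ten minutes and rinse with water. Ethanol won't destroy DNA.
- Set up away from gels and amplified products, using filter tips and pipettes that have never handled amplicons.
- Run three water blanks alongside known samples of all three genotypes, leaving an empty lane beside the blanks to exclude loading spillover.

If the blanks are clean and the homozygotes give single bands, you're back in business. If the blanks are clean but homozygotes still look heterozygous, the DNA tubes are contaminated, so return to untouched stocks or re-extract. If the blanks still amplify, replace the primer stocks and try another room.

Should it persist, design primers outside the old amplicon, which cannot then serve as a template. Using dUTP with UNG helps prevent a recurrence, though it won't remove existing product. Repeat everything typed since the last run with clean blanks and clear homozygotes.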